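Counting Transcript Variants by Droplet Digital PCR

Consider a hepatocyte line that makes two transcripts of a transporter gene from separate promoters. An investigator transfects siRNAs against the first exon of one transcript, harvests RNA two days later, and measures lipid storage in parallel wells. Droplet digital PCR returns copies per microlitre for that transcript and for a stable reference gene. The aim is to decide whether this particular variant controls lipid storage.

The customary analysis counts the targeted transcript and takes the other to be unchanged, an assumption that often fails. An siRNA can reproducibly raise or lower an isoform it does not match, even one from another promoter. The direction depends on the siRNA, and the shift is usually smaller than the target's. The expected product is therefore a skewed ratio, which no precision in counting the target alone can reveal. Compensation is an unproven explanation, and indirect seed-mediated effects remain possible.

First, transfect preferably four siRNAs per isoform individually, since potency varies and two can agree misleadingly. Include a non-targeting control, an independent control transfection, and a pool against all isoforms.

Second, assay each isoform and a shared region in every sample. This step matters most.

Third, divide each concentration by that of the reference gene, then by the same quotient in the control. This replaces the 2^(−ΔΔCt) calculation of qPCR. Report the target level T, the sibling level S, and T/S. If T were 0.3, the ratio shift would be 0.2 for S = 1.5 but 0.5 for S = 0.6.

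Fourth, perform three independent transfections, accepting sibling shifts that recur and exceed control variation. The shared region should approximate fT + (1 − f)S, where f is the target's fraction of the gene's copies in controls.

Fifth, retain siRNAs that lower the target both absolutely and relative to its sibling, even if the sibling moves. Roughly equal falls amount to whole-gene knockdown, which can miss an isoform-specific phenotype.

Finally, compare lipid storage with T, S and T/S. Attribution is strongest if the phenotype survives sibling shifts in either direction and differs from that of sibling knockdown. Otherwise, sibling or off-target effects could explain it.

The supporting evidence spans few genes and cell types and sets no numerical range. Some siRNAs leave siblings unchanged, so each needs a pilot.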